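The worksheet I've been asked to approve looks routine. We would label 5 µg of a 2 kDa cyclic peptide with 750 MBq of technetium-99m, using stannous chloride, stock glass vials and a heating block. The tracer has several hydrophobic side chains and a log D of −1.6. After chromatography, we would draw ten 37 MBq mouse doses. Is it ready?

I notice how little solute there is for so much wall. Weak contacts, multiplied across a surface, can hold most of a small sample. Even soluble antibody fragments, once given aromatic groups, stick to target-free lipid vesicles, probably through oily patches.

Those side chains could similarly anchor our tracer to the vial, unseen by chromatography. Ordinary glass can take over 80%, negative log D notwithstanding. That is a thinly supported figure, but it would leave four doses at best.

So I won't sign yet. I'll specify silanized glass and 15 µg, giving 100 GBq/µmol, then assay liquid and emptied vial in a rehearsal. Tumor uptake can actually benefit from moderate carrier, so I'll check that molar activity by biodistribution before anyone purifies the extra peptide away.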